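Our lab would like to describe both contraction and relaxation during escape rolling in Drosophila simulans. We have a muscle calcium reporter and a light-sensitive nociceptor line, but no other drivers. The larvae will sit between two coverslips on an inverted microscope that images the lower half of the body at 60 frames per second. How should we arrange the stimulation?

Wherever you put the lamp, you will be pairing a one-sided stimulus with a one-sided view. If the response is organized around the stimulus, their relative positions can determine which part you get to study.

The convenient route, through the objective, would stimulate the very surface you image, and might leave one phase barely documented.

In D. melanogaster, the missing phase is relaxation. Those larvae roll toward nociceptive input, and light through the objective gives about 80% contracting views, probably by favoring the nearer nociceptors. Downstream command neurons give both views, but you lack that driver. I suspect the same bias in your species, so pilot stimulation from below and from above, scoring visible phase separately from rotation direction. Overhead light should favor relaxation, provided your imaging laser doesn't dominate activation, but this is untested. If it fails, provisionally allow six rolls per relaxing view and revise that from your counts.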